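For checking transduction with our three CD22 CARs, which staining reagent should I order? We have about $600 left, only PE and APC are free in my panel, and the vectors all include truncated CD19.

Order an APC anti-human CD19 antibody, clone HIB19 or SJ25C1. It detects the truncated CD19 on all three vectors, so the percentages are comparable regardless of binder, and 100 tests should take roughly half your budget or less.

Stain about 200,000 cells in 100 µL for 20 minutes at 4°C, around five to seven days after transduction. Start at the recommended amount, usually 5 µL, and titrate down. Gate against untransduced cells from the same donor, and on CD3 if you started from PBMCs, since leftover B cells are also CD19 positive.

The tag reports transduction but doesn't prove that the CAR reaches the surface. If you need that too, use PE for one of these:

- Biotinylated CD22 ectodomain with streptavidin-PE is my preference because it confirms antigen binding. Buy the full ectodomain, since binders such as m971 recognize membrane-proximal domains, and get a quote first because it could use up the remaining money.
- A PE anti-G4S or anti-Whitlow linker antibody is better for comparing expression if all three scFvs share that linker.
- Biotinylated Protein L is cheapest, but it only binds certain kappa light chains and needs a separate staining step before other antibodies.

For routine transduction checks, the CD19 antibody alone is enough.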